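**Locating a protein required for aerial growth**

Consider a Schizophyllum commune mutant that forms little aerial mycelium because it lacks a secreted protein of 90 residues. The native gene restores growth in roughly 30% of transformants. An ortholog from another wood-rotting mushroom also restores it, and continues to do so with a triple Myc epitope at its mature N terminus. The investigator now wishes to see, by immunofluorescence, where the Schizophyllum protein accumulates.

Begin with a panel of constructs, any of which is allowed to fail. It should contain the native protein with the desired triple epitope, with a shorter tag, and with a tag at another position, together with the tagged ortholog that already works. Give lower priority to sites near residues that structure or mutagenesis marks as important.

Simply copying the ortholog's design stakes the project on a property that complementation does not test. Evolution can preserve a protein's function while changing its surface charge, its processing and the packing of its termini. An addition that one ortholog accommodates may therefore abolish the activity of another, and collecting more transformants cannot repair it. Evidence on the frequency of such failures is sparse. It offers no safe identity threshold and does not suggest that foreign proteins are generally easier to tag.

Each fusion consequently needs its own pilot. If a fraction p of untagged transformants rescues, the number required for a 95% chance of at least one rescuer is

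n = ln(0.05)/ln(1 − p), rounded up.

Here p is 0.3 and n is nine, provided the fusion is equally active. Quantify aerial growth against wild type, mutant and untagged complement, and examine secretion and size on a western blot. Scale up only after rescue. When several transformants secrete intact protein yet remain flat, the construct should be changed. Microscopy cannot substitute for this test, since an inactive fusion may be delivered to the correct compartment.

If the native fusions all fail, the functional tagged ortholog is imaged and reported as a surrogate. In either case, the location is verified by fractionating wild-type cultures and probing for the untagged native protein. Even an antibody restricted to denatured antigen serves this purpose. Compartment markers establish what each fraction contains, and a cytoplasmic marker shows whether ruptured hyphae have contaminated it.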